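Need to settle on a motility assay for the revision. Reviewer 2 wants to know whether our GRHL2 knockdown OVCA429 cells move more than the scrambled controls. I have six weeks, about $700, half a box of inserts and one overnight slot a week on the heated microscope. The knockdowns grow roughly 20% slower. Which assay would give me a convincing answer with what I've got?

I would use the microscope slots for single-cell tracking. It measures movement directly, so the 20% growth difference barely matters, and it costs little.

Seed both lines sparsely in one collagen-coated multiwell plate, at around 3,000 to 5,000 cells per cm², the day before. Image at 10× every 10 minutes for 16 hours, with several fields per line and HEPES if there is no CO2 supply. Let the plate warm on the stage first to limit focus drift. Track about 50 cells per line per night in Fiji, blinded, excluding those that divide or collide, and report speed and persistence.

Use week one as a pilot, the next three or four for independent repeats, and keep the last spare. Run statistics on each night's means, paired by night, and confirm knockdown in those passages.

Spend the inserts on supporting evidence. GRHL2 loss lowers E-cadherin, so your stickier controls may hold each other atop a crowded membrane, making the knockdowns look faster. Seed about 20,000 cells per 24-well insert, with 200,000 alongside, in serum-free medium over 10% serum, and a parallel plate to check cell numbers. Pilot both lines at 4, 8 and 16 hours, and take the earliest countable time while the sparse cells remain mostly single. Three runs in duplicate take 24 inserts plus the pilot, so top up your box. Report the densities separately, favoring the sparse result if they disagree. If the stage cannot revisit positions, make this your main assay and use the movies as support.

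I would skip scratch assays, because GRHL2 loss loosens cell junctions and makes sheet closure hard to interpret.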